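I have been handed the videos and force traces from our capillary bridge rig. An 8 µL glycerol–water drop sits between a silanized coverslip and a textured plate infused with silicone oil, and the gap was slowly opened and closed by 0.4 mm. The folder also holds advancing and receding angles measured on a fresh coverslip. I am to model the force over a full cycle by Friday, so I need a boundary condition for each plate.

A quick model using the fresh coverslip's angles could miss about half the angle range and predict plateaus that never occur. Calling the coverslip lubricated would be worse. Oil can cloak the bridge and reach the glass, but if it only partly wets the coating, it forms a ridge that pins. The infused end then does nearly all the sliding, while the glass end changes its angle.

So I will first extract angle and radius separately at both ends. I expect the coverslip's radius to barely move, with its angle tracing a sloping loop against height. The ridge may be invisible, so I will confirm transfer with dyed oil and cycle a sessile drop's volume before and after oil arrives. A wider range would indicate pinning. That check matters because the evidence for this explanation is indirect and comes from one set of materials.

Then I will measure the cloaked tension γ by pendant drop and compare the sensor with F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), using the measured angle θ, contact radius R and signed curvature radii at one plate.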